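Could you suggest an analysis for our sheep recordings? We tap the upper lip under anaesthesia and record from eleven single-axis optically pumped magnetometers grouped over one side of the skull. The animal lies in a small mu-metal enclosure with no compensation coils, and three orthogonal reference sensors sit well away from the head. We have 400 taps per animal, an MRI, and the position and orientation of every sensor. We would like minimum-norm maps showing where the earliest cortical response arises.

The usual approach is to regress out the references and stop, because removing uniform fields from so small an array also removes brain signal. Its flaw is that it counts only the signal lost. The interference left after regression can be so large that homogeneous field correction (HFC) halves sensor amplitudes yet improves both signal-to-noise ratio (SNR) and localisation. Include it provisionally, then test it.

1. Notch out the mains and band-pass at about 3–150 Hz. Drop bad channels now, since HFC would spread their noise.
2. Regress the three references out of each head channel.
3. Stack the n remaining unit orientations into an n × 3 matrix N, and multiply the data by M = I − N pinv(N). Stay at first order, because second order would use eight of your eleven dimensions.
4. Replace the lead field L with ML, so the model accounts for the attenuation.
5. Epoch, estimate covariances, and whiten and invert at rank n − 3.
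6. Repeat without HFC on identical channels and taps.

That last step decides the matter. For both versions, at sensors and sources, calculate SNR = |peak mean − baseline mean| / baseline standard deviation, using a narrow window on the earliest peak and a pre-tap baseline. Keep HFC if SNR improves across animals and the maximum lies plausibly in somatosensory cortex, even if the traces look much smaller. Ideally, choose on half the taps and report SNR on the rest.

Map the norm of each cortical location's lead field too, and distrust peaks where it is low, especially at the array's edge.

The evidence comes from one human system, so a benefit in sheep needs confirming. HFC may hurt if residual interference is weak or nearly parallel sensors see only one field lobe. For the target's lead field l, check that ‖Ml‖/‖l‖ exceeds the fraction of baseline noise retained.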